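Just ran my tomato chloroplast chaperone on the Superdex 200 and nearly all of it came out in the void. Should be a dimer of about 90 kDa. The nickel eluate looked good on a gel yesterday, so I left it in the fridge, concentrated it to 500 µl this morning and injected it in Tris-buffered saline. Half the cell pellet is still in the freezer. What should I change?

My bet is that it aggregated overnight in imidazole or during concentration. Purify the remaining pellet in one day, keeping it cold, and inject the richest nickel fraction unconcentrated after a hard spin. Try 25 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 1 mM TCEP.

First check today's void fraction. An A260/A280 near or above 1 suggests nucleic acid, so add nuclease at lysis and a 1 M salt wash on the nickel. Extra gel bands suggest bound clients, which a wash with 5 mM MgATP may release.

If fresh, clean protein still runs in the void, it probably aggregated during expression, which an SDS gel wouldn't reveal. Check that the construct lacks the transit peptide, then induce at 16 °C or try an MBP fusion.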